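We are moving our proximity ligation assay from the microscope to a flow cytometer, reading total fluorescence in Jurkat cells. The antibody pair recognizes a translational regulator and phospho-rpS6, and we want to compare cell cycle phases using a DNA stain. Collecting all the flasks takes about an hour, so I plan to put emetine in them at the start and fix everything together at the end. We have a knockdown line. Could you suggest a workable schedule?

Replace the emetine hold with staggered cycloheximide pulses, 100 µg/ml for 15 minutes at 37 °C, fixing each flask as its pulse ends. Regulators can leave even irreversibly stalled ribosomes, which would lower fluorescence just as it lowers dot counts. An hour of strong cycloheximide carries that risk too.

Support comes from only one protein, so validate yours. Subtract knockdown fluorescence from the pulsed and vehicle means, then divide pulsed by vehicle. Proceed if this is near one and blots show no rise in phosphorylated over total eIF2α, a marker of initiation arrest. Otherwise, fix without drug.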